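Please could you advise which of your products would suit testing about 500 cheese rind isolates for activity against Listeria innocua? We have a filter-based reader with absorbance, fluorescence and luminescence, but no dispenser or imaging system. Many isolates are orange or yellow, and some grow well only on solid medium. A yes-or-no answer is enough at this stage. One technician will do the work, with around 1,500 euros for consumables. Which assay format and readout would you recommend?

I'd recommend an agar spot assay with a soft agar overlay of Listeria innocua, scored by eye for clear zones. It needs only standard microbiology supplies, so there is no reason to buy a reader kit. It accommodates isolates that need solid medium, and pigments that could distort optical readings won't hide a halo.

Spot 12 to 16 isolates per 90 mm dish on tryptic soy agar with 0.6% yeast extract, adding 2 to 3% salt for those that need it. Avoid extra glucose, since acid can produce false positives. Grow them for three to five days at 20 to 25 °C, grouping slow growers together and giving them longer. Keep a separate master plate so you can recover hits free of Listeria.

Seed 0.7% soft agar, cooled to about 45 °C, with an overnight Listeria culture diluted 1 in 1,000, and gently pour 5 ml over each dish. Incubate at 30 °C for 18 to 24 hours, then score a clear margin of at least 1 to 2 mm as positive. Include a known antilisterial strain or an ampicillin disc, plus a non-producer, in each batch. Phone photographs against a dark background are an adequate record.

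Duplicates will take about 65 to 85 dishes, so order around 200 to cover masters, controls and retests. Dishes, media and loops should cost a few hundred euros, and one technician should finish in three to four weeks. Try 20 isolates first to check that the lawn grows evenly on your medium, and retest all positives individually.

If colonies smear under the overlay, or need a medium that Listeria dislikes, cut plugs from well-grown cultures and place them on freshly seeded agar. Your reader becomes useful later, when you can rank hits that grow in broth by following Listeria growth at about 600 nm with their neutralised, filtered supernatants in clear 96-well plates.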